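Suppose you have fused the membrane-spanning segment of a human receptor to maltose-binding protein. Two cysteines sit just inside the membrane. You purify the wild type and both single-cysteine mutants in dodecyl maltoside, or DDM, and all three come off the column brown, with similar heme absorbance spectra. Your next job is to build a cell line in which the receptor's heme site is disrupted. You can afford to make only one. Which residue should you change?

Before choosing, look at those proteins in another detergent. Detergent can displace a cysteine ligand while the heme stays bound. Your wild type may already have lost the bond you meant to break, which would make it resemble its mutants.

Divide the wild-type membranes. Extract half with fresh 1% Triton X-100, then use 0.1% for washing and elution. Extract the rest with 2% DDM, dropping to 0.2%. Blank each against its own elution buffer.

Now read the Soret region. Two peaks, near 370 and 450 nm, suggest two thiolates. One at 370–385 nm suggests a single thiolate or free hemin. If only one detergent preserves the pair, purify all three proteins side by side in it, and report both conditions. Your candidate is a cysteine whose replacement collapses that pair, even if the protein stays brown. Confirm thiolate binding by electron paramagnetic resonance before editing cells.

Evidence for this detergent effect is thin, and some fragments are unaffected, so test yours. Remember also that neither preparation establishes coordination in a living membrane.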